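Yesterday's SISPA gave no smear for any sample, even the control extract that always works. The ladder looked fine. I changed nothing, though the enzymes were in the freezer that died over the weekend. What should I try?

The freezer failure probably killed an enzyme. Reverse transcriptase is my first suspect, followed by Klenow or Sequenase, while the PCR polymerase is likeliest to have survived. Borrow or replace all three, along with the RNase inhibitor, and run just your control extract and a water blank. Use fresh dNTPs, DTT and primer aliquots too, since they're cheap. Hold back real samples until the smear returns.

To find out what needs replacing, run a 1:1,000 dilution of an old successful SISPA product through the tag PCR with the suspect polymerase, adding that template well away from your clean bench. A smear clears the PCR reagents and points to an earlier step. Alongside it, run the control with old RT and fresh second-strand enzyme, and the reverse, keeping everything else fresh. Even if the old RT passes, I'd replace it, because a weakened enzyme can handle a strong control and still miss scarce viruses.

If completely fresh reagents give nothing, suspect degraded RNA next, particularly if the extracts shared that freezer. Try a control aliquot stored elsewhere, or any intact total RNA at about 10 to 50 ng. If that works, re-extract from your original material. A specific RT-qPCR on the control, compared with its previous Ct, will also give you an idea of the damage.

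If good RNA fails too, check that the PCR primer matches the tag on your RT primer, and remake any cleanup ethanol. If instead all the old reagents work, yesterday was probably a one-off master mix omission.

Keep any leftover cDNA from yesterday, since you can simply reamplify it if only the PCR failed. Mark everything from that freezer now, before refrozen tubes get mixed in with good stock.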